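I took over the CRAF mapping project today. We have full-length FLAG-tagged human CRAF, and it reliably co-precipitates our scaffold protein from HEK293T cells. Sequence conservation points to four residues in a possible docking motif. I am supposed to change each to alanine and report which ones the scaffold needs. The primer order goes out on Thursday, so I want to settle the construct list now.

What would a missing scaffold band mean? I might have removed a contact. But CRAF is restrained by phosphorylation at S259, and a substitution that increased it could also cost me binding. My input lanes would look fine either way.

So I need ten constructs: wild type, S259A, four singles, and the same four combined with S259A. I'll confirm the numbering against our plasmid first. Replacing the whole motif can wait, since that would need its own pair.

I'll run all ten together and probe the precipitates for FLAG, scaffold and phospho-S259, with S259A as the antibody's negative control. Scaffold and phosphorylation signals get divided by precipitated FLAG. Singles go against wild type, but doubles go against S259A, because lifting inhibition might improve binding by itself.

Higher phosphorylation with recovery in the double would point to regulation. Partial recovery would leave both roles open. Only loss on both backgrounds puts a residue on my contact list, pending a folding check. I don't know that any CRAF mutant of mine will act indirectly, but five extra plasmids let me test it.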